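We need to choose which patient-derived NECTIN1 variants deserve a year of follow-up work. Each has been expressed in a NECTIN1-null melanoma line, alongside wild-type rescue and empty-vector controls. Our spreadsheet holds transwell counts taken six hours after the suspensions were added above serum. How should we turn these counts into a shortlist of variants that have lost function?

A quick ranking could label working variants as defective, because even wild-type rescue may resemble empty vector under these conditions.

To see why, take a simple model. Of N cells, a fraction f have neighbours and enough time to form junctions. Free cells cross with probability p, and a working protein reduces that probability by a fraction s. The expected count is Np(1 − fs), whereas empty vector gives Np. Their ratio is therefore:

R = empty-vector count / construct count = 1 / (1 − fs).

Your shortlist depends on s, but fresh dissociation or sparse plating drives f towards zero. Every R then approaches one, and no rescaling recovers the lost information.

Raise f experimentally. Reseed at about 120,000 cells/cm², keep the inserts for 12 hours without serum, insulin or IGF1 on either side, and then move them undisturbed over 10% serum for six hours. Calculate R within each run.

This behaviour is documented in only one melanoma background, so first require wild-type rescue to show junctional α-catenin and R reproducibly above one. Then shortlist comparably expressed variants whose R stays near one.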